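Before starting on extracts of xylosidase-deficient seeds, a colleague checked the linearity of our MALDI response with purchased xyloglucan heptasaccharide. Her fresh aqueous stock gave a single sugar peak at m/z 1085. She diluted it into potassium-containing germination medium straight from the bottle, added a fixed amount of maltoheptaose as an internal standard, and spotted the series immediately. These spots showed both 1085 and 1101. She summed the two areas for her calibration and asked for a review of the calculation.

Neutral sugars become visible in positive-mode MALDI by picking up metal ions from the spot. When sodium and potassium are both available, one compound divides its signal between them. For this heptasaccharide, that produces ions at 1085.338 and 1101.312, in a ratio that depends on the salts present.

The heavier peak becomes ambiguous when the sugar has accumulated in material such as germinating seeds lacking α-xylosidase. There it can be substantially oxidized, and the sodium adduct of the product falls at 1101.333. Her sugar never met a seed. It gave only 1085 as a stock, and the second peak appeared as soon as she supplied potassium. Her assignment is right, and summing is appropriate without further identification work.

She can finish the calibration in the ordinary way.

1. Inspect a spot containing only medium and matrix to confirm that no background peaks fall within the integration windows.

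2. Subtract the baseline consistently, integrate 1085 and 1101, and add the areas. Use either monoisotopic peaks or whole isotope clusters throughout.

3. Do the same for maltoheptaose, whose sodium and potassium adducts fall near 1175.4 and 1191.3. Summing for both compounds reduces the effect of uneven salt distribution among spots.

4. Divide the heptasaccharide total by the maltoheptaose total for each spot, and average the replicates at each concentration.

5. Plot that ratio against concentration, fit a line, and examine the residuals. Limit the working range to concentrations where the signal stands clear of noise and has not begun to flatten.

6. Record the matrix, medium, laser settings and fitted range so that the series can be repeated.

The calculation is approved as a calibration for the unmodified standard in fresh medium. Her figure can label the peaks [M+Na]⁺ and [M+K]⁺, with a legend stating that their areas were combined.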